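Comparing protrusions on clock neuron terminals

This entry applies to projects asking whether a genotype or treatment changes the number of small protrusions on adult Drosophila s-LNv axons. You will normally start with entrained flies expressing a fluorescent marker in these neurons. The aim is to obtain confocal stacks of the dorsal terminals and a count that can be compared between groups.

Living s-LNv boutons have abundant thin filopodia that are lost on fixation, however intact the arbor appears. Routine immunostaining therefore gives low counts and can conceal differences.

1. Match the reporter, copy number and temperature across groups. Membrane-targeted markers show thin processes well, but they and temperature may change remodelling.
2. Interleave groups within a narrow circadian window, because the terminals change through the day.
3. **Leave the brain unfixed, since this matters most.** Dissect it gently in physiological saline, without detergent or mounting medium.
4. Attach it to poly-lysine-coated glass to stop drift, posterior side towards the objective. Put spacers under any coverslip to prevent crushing.
5. Capture native fluorescence immediately with a water-immersion lens and low power, because explants deteriorate. Try a 15-minute limit, and check it by imaging pilot brains repeatedly.
6. Count blind to avoid bias, giving each brain one value for filopodia per bouton and one per terminal.
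7. Validate any proposed fixative in every group, as losses may vary. Retention is the fixed count divided by the live count for the same terminals.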